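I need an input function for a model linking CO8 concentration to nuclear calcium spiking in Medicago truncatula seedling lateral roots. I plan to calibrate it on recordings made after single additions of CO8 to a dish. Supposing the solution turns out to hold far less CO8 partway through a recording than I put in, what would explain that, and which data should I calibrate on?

About half the CO8 does vanish within 10 minutes around these roots, most likely cut by root chitinases. Your added concentration is therefore an initial condition, and a constant input would misrepresent it. Collect recordings with 1 mM acetazolamide, applied 30 minutes ahead and kept in with CO8, plus solvent-matched 0.1% DMSO recordings. The inhibitor partially protects CO8 and gives earlier, more sensitive spiking, though it could also be changing the root's own responsiveness. Calibrate on each set separately, allow declining CO8 in both, and publish the two fits together.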